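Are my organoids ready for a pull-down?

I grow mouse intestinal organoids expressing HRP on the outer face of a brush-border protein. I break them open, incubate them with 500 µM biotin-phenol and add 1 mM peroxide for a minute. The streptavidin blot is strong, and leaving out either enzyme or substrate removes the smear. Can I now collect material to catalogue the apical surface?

Image the biotin first. That dose can label basement membrane and leftover culture matrix more strongly than the brush border, probably because radicals saturate nearby targets and travel onward. Distant labelling also needs enzyme and substrate, so your controls cannot exclude it.

Try 500, 50, 40, 20 and 10 µM substrate, each with a 30-minute incubation and your existing peroxide pulse. Run the whole series, since a tenfold cut may be too small. Alternatively, try quenching at 15 seconds.

Co-stain HRP and biotin, image from lumen to matrix, and measure the gap between their peaks. For each cell, calculate R = (apical biotin − background) / (matrix biotin − background). Collect material under a condition that gives high R, overlapping peaks and reliably visible signal, even if its blot is fainter.

These doses come from limited imaging in one fly tissue, without confirmation by mass spectrometry, so let your own images decide. Redo the series if you switch to intact gut or a bait in another compartment.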